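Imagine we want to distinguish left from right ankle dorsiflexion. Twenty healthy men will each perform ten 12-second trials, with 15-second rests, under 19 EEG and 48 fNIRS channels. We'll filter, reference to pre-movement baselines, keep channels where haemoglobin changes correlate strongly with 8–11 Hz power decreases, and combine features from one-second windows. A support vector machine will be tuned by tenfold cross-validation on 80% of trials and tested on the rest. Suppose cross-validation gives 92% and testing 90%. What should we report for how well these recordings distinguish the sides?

We should report that the combined recordings distinguished left from right dorsiflexion with about 90% accuracy on held-out trials, against 50% by chance for balanced classes. We would give the 92% as the cross-validation score used for tuning, and a two-point drop on testing is unremarkable.

We might wonder whether keeping only channels with strong coupling between EEG and haemoglobin discarded useful information about side. It may have, but that would tend to lower accuracy, and the retained channels evidently carry enough to reach 90%. It would matter if we were explaining a failure or claiming the best possible performance, and we are doing neither.

Because we split by trial, neighbouring windows from one movement stay together. Our test set contains about 40 of the 200 trials, so we should calculate uncertainty at that level, expecting a margin of very roughly ten percentage points. That leaves us well above chance, and we can say that these recordings distinguish the sides about nine times in ten in these healthy men.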